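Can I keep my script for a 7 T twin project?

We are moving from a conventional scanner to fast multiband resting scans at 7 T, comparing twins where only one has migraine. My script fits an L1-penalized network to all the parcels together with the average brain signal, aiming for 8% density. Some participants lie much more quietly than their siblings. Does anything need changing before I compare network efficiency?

Yes, change how you handle that average. Regress each parcel on it, with an intercept, and feed the leftover series to graphical lasso. Doing so lessens the influence of head motion on graph metrics, while merely listing the average among the inputs brings essentially no benefit. Twin matching won't equalize movement, and the estimator only shrugs motion off in graphs denser than the roughly 5–25% band you are in. Evidence across scanners is lacking, so compare efficiency–displacement correlations with and without regression. Retain both analyses, because regression can also skew sibling differences.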